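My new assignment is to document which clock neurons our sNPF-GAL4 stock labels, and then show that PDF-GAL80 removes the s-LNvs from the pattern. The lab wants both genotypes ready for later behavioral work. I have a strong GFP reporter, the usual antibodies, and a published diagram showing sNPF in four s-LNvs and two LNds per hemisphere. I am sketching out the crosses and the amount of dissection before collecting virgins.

What will I actually see before adding the repressor? The diagram tells me where the peptide is, which makes it an optimistic scenario for a driver that may capture only some of the gene's regulation. For sNPF-GAL4, I should anticipate essentially no labeled s-LNvs or LNds in females, and an average below half a cell of each per hemisphere in males. That holds even for 40xUAS-mCD8::GFP with antibody staining. I could easily end up comparing two blank clusters and declaring that GAL80 works.

So the baseline comes first. My expectation rests on sparse evidence for one line, and the apparent sex difference is uncertain. I need counts for our own stock and reporter.

I will pilot males and females separately, fixing near ZT20. Timeless and PDF will tell me which cells are which, and I will score GFP only inside cells already identified. Mushroom body fluorescence will be my check on the cross and the stain.

From that I get r, positives per hemisphere for each class, and f, the share of hemispheres I can count. Collecting k positives takes around k/(2rf) brains. If r came out at 0.3 and f at 0.8, then 24 s-LNvs would cost fifty brains, where the diagram suggests four.

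If r is near zero, I will either propose another driver or settle for bounding the frequency. With n brains all negative, the 95% upper limit on the fraction with labeling is 1 − 0.05^(1/n), about 14% for twenty. My table needs columns for animals, hemispheres, identified cells and positives.

The repressor gets its own test: PDF-GAL4 with and without PDF-GAL80, where loss of signal would mean something.

For the behavioral work, I will pass on two cautions. Unlabeled cells might still contain peptide or a functional amount of effector, and any effect of GAL80 could involve other neurons that it shares with the driver.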